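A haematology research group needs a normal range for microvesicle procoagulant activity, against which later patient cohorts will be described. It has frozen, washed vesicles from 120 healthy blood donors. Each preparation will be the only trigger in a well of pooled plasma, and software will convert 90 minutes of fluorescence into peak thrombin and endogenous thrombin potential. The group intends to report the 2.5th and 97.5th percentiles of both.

Fluorescence comes from both free thrombin and thrombin bound to alpha-2-macroglobulin. Software estimates the bound contribution from the tail, after free thrombin has disappeared. An unfinished curve therefore yields no thrombin potential and an inflated peak.

Finishing requires a timely burst. Healthy vesicles supply little trigger, and tissue factor pathway inhibitor (TFPI) restrains tissue factor–VIIa, factor Xa and early prothrombinase. Bursts come late and vary between duplicates, so the lower percentile depends on the least measurable samples.

Adding phospholipid would mask vesicle differences, and corn trypsin inhibitor would suppress their contact signal. Omitting both still leaves the brake on. It follows that TFPI must be blocked: incubate sample and calibrator plasma with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, titrating from 100 µg/mL.

That plasma will also respond to stray activation, so collect it in low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, discarding the first. Tube evidence is indirect, so verify flat treated blanks alongside complete donor curves. Then calculate the percentiles, which apply only under these conditions.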